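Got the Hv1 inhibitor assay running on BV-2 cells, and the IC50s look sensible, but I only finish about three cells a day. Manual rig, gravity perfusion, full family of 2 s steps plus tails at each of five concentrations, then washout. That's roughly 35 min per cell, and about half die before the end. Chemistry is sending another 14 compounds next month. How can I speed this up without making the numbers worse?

Drop the full families during dosing. Repeat one 2 s step, to about +60 mV, every 15 s, and add concentrations cumulatively, moving on at each plateau. Keep families for baseline and one concentration near the IC50, since a gating shift makes potency voltage dependent. That should take about 15 minutes, so more cells will survive.

Put a multibarrel outlet beside the cell to speed exchange, and test washout on just a couple of cells per compound. Interleave vehicle runs to measure rundown, and keep cells that die partway, pooling their completed concentrations into one fit.

Check that this reproduces one of your existing IC50s, because slow blockers look weaker with short exposures. Then screen the 14 at one concentration, three cells each, and run full curves only on the best.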